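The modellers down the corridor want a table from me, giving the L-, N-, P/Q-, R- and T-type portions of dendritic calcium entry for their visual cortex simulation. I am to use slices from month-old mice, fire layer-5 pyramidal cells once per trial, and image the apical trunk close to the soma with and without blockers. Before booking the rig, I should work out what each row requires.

Each row assumes that the drug leaves my stimulus alone, and several won't. At this location, N-type block widens the spike and adds calcium. ML218 plus NNC 55-0396 trims the peak while lowering calcium. L-type block widens it only late, P/Q-type block does so early but unreliably, and R-type block has no visible effect on shape.

So voltage comes first, especially as labs don't all find the same thing. I'll load JPW1114 at 0.2 mg/mL for 30 minutes, repatch dye-free, and image the same trunk segment at 20 kHz. With four trials averaged per condition and peak-aligned traces pooled across cells, I'll compare height and width before and after each drug and vehicle.

For N-type, and anything that raises calcium or widens the spike within 0.5 ms after its peak, I'll retest on top of local 1 μM iberiotoxin. A drop from iberiotoxin alone estimates influx during a broadened spike, so it gets its own column.

I'll send approximate shares where selective block lowers calcium with the spike intact, and unranked drug-sensitive fractions for the other rows.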